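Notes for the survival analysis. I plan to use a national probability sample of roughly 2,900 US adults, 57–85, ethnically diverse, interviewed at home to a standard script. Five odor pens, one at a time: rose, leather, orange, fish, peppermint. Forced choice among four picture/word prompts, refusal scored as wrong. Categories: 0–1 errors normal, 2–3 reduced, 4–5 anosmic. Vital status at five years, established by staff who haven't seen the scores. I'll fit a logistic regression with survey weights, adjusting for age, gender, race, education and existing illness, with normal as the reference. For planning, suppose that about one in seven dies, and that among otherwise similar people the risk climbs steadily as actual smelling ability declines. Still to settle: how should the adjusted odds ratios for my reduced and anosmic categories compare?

Let's start with what the pens and prompts do besides testing smell. Four choices allow guessing, so someone who smells nothing will score as anosmic about 63% of the time, reduced 35% and normal under 2%. Peppermint also cools the nose through the trigeminal nerve, which may give that person a free point. Both effects move some true anosmics into our reduced group and raise its risk, but that group still contains many people with milder loss, while the anosmic group remains mostly severe. Drying pens or lingering odor might add an occasional error, blurring the boundaries without reordering them.

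Next, we should ask whether an unfamiliar odor, perhaps leather, could label one cultural group as poor smellers and create a mortality link. One miss alone still counts as normal, so it only moves people already at a boundary, and reaching anosmic takes three further errors. To drive the result, unfamiliarity would have to span several items and predict death strongly after adjustment for race and education. That is unlikely with these everyday odors and picture prompts.

Then we have the interview itself. Matching a smell to a label takes some cognition, and scoring refusals as wrong could put good smellers in the bottom category. Healthy refusers would have to make up a large part of that category to erase its excess risk, which is improbable for a brief task among willing interviewees. Cognitive difficulty would, if anything, steepen the gradient.

So we should expect both adjusted odds ratios to exceed one, with the anosmic ratio larger than the reduced ratio. Roughly 410 deaths will comfortably support the model, although the anosmic group will probably be smallest and have the widest interval. Our assumptions give us that ordering, but they don't fix the size of either ratio.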